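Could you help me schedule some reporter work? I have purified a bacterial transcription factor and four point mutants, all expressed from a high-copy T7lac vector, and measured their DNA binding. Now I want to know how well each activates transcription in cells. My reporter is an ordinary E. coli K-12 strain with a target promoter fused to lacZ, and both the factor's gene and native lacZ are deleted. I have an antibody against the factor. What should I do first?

Start by putting your five existing plasmids into the reporter. Recloning seems necessary because the strain lacks T7 RNA polymerase, yet such vectors can still supply more than the native amount of a scarce factor, under IPTG control. A pilot could save you a week.

1. Grow each transformant with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Keep the closely spaced low doses, since they may be all you need.
2. Collect cells at OD600 0.6 and immunoblot equal total protein, alongside the undeleted parent as your native reference.
3. Assign each construct the dose that equalizes its abundance with the others. Where that proves impossible, compare only those with similar levels.
4. Measure β-galactosidase with an empty-vector culture at every chosen dose. Omitting IPTG does not guarantee an absence of protein.

This behavior has not been established across vectors and strains, so trust your own blot. Reclone under a host promoter if expression is absent or unresponsive, and use a tightly controlled low-copy construct if you need native levels or less.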